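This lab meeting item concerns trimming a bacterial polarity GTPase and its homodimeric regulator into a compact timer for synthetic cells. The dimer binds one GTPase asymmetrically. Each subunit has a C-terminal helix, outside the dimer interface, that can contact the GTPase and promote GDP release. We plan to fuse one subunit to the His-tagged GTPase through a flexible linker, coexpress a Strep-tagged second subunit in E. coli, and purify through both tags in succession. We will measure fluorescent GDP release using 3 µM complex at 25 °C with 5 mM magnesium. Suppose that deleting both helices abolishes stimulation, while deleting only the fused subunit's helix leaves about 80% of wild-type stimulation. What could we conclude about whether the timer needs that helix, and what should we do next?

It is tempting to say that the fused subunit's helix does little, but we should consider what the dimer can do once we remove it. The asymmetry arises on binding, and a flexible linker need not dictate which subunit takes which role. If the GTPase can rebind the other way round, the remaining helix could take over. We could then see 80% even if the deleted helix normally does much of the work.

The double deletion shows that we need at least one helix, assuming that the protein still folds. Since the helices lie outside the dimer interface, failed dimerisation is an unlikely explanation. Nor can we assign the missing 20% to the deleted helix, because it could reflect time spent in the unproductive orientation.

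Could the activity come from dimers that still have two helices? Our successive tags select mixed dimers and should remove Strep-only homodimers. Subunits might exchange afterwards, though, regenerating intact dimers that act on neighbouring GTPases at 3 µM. What have we measured that excludes this? Nothing so far, since being able to dimerise doesn't mean keeping the same partner. Removing a contact with the GTPase could even loosen the assembly and let the Strep-tagged subunit escape. Any homodimers it formed would carry both helices and push our result towards wild type. The double deletion would stay inactive either way, because its escaped subunits have no helix to offer.

So we can say that the preparation is active, but we haven't shown that the fused helix is dispensable, and we shouldn't trim it yet.

Our next step is to find out what is in the cuvette. We'd hold each construct at 3 µM and 25 °C in the magnesium buffer for the duration of an assay, then measure masses by gel filtration with light scattering under those conditions. If the single deletion remains one species containing one copy of each chain, we can reasonably credit its remaining helix. If we find free homodimer or doubly fused complexes, we need a version that cannot swap subunits before interpreting the rate. Rescue is only a suspicion, but we can be fairly sure that rates alone won't justify the design.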